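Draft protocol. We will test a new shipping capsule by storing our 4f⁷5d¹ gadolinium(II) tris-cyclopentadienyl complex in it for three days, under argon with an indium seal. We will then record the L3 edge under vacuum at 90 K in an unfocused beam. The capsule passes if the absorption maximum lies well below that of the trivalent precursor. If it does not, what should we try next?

Comments. The verdict hangs on one property, and a test cannot separate things that are alike in the property it measures. Two phages of similar density, for example, can band together in a gradient and be taken for one.

Here the preserved complex peaks within about 1 eV of the precursor, because its 5d electron hardly affects the core. Even a perfect capsule would fail your criterion, and you would redesign a sound seal. Change the test before the hardware:

1. Measure the stored sample, the precursor and a 1:1 mixture of fresh complex and precursor, with a simultaneous calibration foil.
2. Calculate second derivatives of the normalized spectra, with identical grids and light smoothing.
3. Find the precursor's extra minimum 2–3 eV below its maximum. Reduction abolishes this feature, and the mixture should show it weakened.
4. Accept the contents as predominantly divalent only if they lack the minimum while both references show it at comparable noise and, since air-decomposition products might lack it too, their peak energy and UV-visible spectrum match those of fresh complex.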